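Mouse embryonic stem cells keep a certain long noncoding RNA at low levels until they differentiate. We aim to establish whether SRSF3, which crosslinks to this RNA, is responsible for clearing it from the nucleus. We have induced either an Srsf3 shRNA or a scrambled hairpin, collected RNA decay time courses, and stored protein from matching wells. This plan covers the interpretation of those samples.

Depleting an RNA-binding protein can also deplete the machinery that degrades RNA. In HeLa cells, SRSF3 knockdown lowers the exosome adaptor NEXT, comprising RBM7, ZCCHC8 and MTR4. That evidence may not extend to mouse cells, so we will check.

We will immunoblot all three subunits beside SRSF3, RRP40 and a loading control, calibrate against a control dilution series, and assay a promoter upstream transcript that NEXT normally clears. If the machinery and that substrate are unchanged, collateral loss is unlikely. If subunits decline, we will present their loss as a possible cause of any stabilization, despite the crosslinking.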